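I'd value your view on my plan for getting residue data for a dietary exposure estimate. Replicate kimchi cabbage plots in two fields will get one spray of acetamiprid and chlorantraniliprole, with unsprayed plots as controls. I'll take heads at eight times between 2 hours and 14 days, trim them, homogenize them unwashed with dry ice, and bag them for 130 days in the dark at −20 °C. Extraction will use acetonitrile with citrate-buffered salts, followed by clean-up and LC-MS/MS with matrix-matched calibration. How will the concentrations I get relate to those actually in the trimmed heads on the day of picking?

Let's follow the residue from picking to injection, starting with the longest step, the 130 days in the freezer. To lose 20%, we would need a frozen half-life of about 400 days. Field half-lives are roughly 3 to 10 days, but much of that decline comes from growth dilution, sunlight, weathering and metabolism, which stop or slow enormously at −20 °C in darkness. Both compounds resist hydrolysis at cabbage's mildly acidic pH, and neither is appreciably volatile. Homogenizing releases enzymes, but dry ice keeps them cold, and neither molecule is particularly vulnerable to them. We should expect storage losses within ordinary analytical scatter, which spiked control homogenate stored alongside would document.

Next, could extraction run out of capacity? At an illustrative 1 mg/kg, a 10 g portion holds 10 µg in 10 mL of acetonitrile, or 1 mg/L. Even the less soluble chlorantraniliprole dissolves at hundreds of mg/L. Salting out drives both into the acetonitrile, citrate holds the pH near 5 to 5.5, and the usual amine clean-up retains little of either. Matrix matching then compensates for ion suppression.

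We should therefore get concentrations close to those in the trimmed, unwashed heads on the day of picking, roughly 80 to 110% of the true values wherever they exceed the quantification limit. The decline over 14 days should reflect what happened in the field, and the data are suitable for your exposure estimate before any allowance for washing or fermentation.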